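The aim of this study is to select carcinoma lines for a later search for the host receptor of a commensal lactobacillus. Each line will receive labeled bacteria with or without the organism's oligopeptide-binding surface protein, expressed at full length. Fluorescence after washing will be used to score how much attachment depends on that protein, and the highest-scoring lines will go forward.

Scores will come from a competitor that binds host cells only. The full-length Lactobacillus plantarum protein Lp_0018, from the same family, joins bacteria to carcinoma cells and increases adhesion some ten- to thirtyfold at 10 µg/ml. We suspect ours will also bridge, in which case a with-and-without comparison would rank lines by an artificial attachment.

We will first measure binding to intact bacteria and to host cells separately, inspect for clumps, and compare adhesion against albumin. A protein that neither binds bacteria nor increases adhesion will be retained. Otherwise, we will express its substrate-binding domain without the N-terminal region, taking boundaries from a predicted structure as a first try and revising them until only host binding remains.

Every line will then receive fragment, full-length protein or albumin at 10 µg/ml. Its score will be 1 − (competitor signal ÷ albumin signal), after background subtraction. We anticipate partial inhibition, and will retest flat lines at a higher dose. Our bet is that inhibition marks the sites the native protein uses, so the most reproducibly inhibited lines will enter the receptor search.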